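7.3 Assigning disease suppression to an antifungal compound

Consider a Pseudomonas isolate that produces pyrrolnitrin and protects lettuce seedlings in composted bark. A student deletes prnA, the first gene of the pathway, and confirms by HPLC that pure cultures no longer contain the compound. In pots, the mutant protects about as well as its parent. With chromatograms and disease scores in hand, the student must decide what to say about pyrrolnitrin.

These data establish only that prnA is dispensable. The mutant retains PrnB, PrnC and PrnD, which might finish pyrrolnitrin from intermediates released by compost organisms. Pure culture offers no such supply. Even removing a global activator can leave enough downstream activity for this to happen.

The informative deletion lies beyond every intermediate that could enter the cell. Here that means prnD, whose enzyme converts aminopyrrolnitrin to pyrrolnitrin. Delete it in frame in the same parent, and compare all three strains in the bark mix. Also culture each with and without a noninhibitory dose of aminopyrrolnitrin, measuring antifungal activity and pyrrolnitrin alongside solvent and intermediate-only controls.

If protection falls only with the prnD deletion, and feeding rescues the prnA mutant but not the prnD mutant, an external precursor is the probable explanation. A fall with both deletions suggests internal synthesis. No fall with either suggests that pyrrolnitrin is dispensable under these conditions.

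Evidence for such bypass in soil is narrow. Check it by complementing prnD, comparing root colonization and assaying the mix for both compounds.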